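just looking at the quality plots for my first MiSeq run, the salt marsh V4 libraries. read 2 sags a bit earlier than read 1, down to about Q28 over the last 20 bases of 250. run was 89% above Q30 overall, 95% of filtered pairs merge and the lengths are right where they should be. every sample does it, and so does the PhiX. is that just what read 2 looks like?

Yes, that's just what read 2 looks like, and you've had a good first run. It's sequenced later, after the clusters have been regenerated on the opposite strand and been through hundreds of chemistry cycles, so its quality usually falls off sooner. Seeing the same thing in the PhiX shows that it comes from the sequencing itself.

Q28 is still only about one error in 630 bases. With V4 at roughly 253 bases, your reads overlap almost completely, so the tail of read 2 is covered by a strong stretch of read 1. Your 95% merge rate shows that's working.

Keep your current settings and carry on to chimera removal and taxonomy. Save these plots too, as they'll make a handy baseline for your next run.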